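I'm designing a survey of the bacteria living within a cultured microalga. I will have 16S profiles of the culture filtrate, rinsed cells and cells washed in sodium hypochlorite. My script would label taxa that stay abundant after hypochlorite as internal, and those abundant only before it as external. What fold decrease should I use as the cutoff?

No cutoff will justify the external label. The chlamydial symbiont of Cladocopium is plentiful in rinsed samples and makes up a few percent of reads at most after bleaching, yet it occupies the cell interior as well as the wall. If most of its population happens to be outside, the low share could be accurate, but your script would still throw out a true endosymbiont. Whether your alga holds a similar case is something to check.

Have the script flag depleted taxa for imaging. Report both percentages, and compare rinsed cells with filtrate for evidence of association. Don't divide the bleached percentage by the rinsed one to get an internal fraction, as they are shares of different totals.

Then perform fluorescence in situ hybridization on rinsed, unbleached cells, using a probe for each flagged taxon and an antisense control. Count interior and wall signals in orthogonal views of confocal stacks from a few dozen positive cells. Clear interior signal means at least partly intracellular, while wall-only signal means surface-attached in those cells.

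For now, replace "external" in your script with "closely associated, location unresolved".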